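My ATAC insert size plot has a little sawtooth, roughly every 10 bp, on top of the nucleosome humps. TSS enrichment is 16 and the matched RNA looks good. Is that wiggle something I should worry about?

No, that sawtooth is normal in good ATAC libraries. DNA turns once every 10.5 bp or so, and where it lies against a nucleosome or another protein, Tn5 can most easily reach the outward face. Cuts therefore tend to fall a whole number of turns apart, which puts a fine ripple on top of the larger nucleosome humps.

With a TSS enrichment of 16 and good matched RNA, I'd go straight on to the analysis. The ripple needs no smoothing or filtering, and it won't interfere with peak calling or clustering.

For comparison with future libraries, a healthy plot usually has these features:

- A nucleosome-free peak sits below about 100 bp.
- A mononucleosome hump appears near 200 bp, with smaller ones near 400 and sometimes 600 bp.
- The ripple is clearest among the shorter fragments and fades as they get longer.

If it seems to vanish in another sample, check the plot's bin width first, since bins of 5 to 10 bp can hide it.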